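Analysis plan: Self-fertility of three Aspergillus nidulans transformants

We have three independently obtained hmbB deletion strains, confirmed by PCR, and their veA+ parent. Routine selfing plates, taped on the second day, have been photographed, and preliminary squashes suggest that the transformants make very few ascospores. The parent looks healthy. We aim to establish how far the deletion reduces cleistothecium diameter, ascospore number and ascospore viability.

The primary assessment will use deep, unsealed plates. Strains lacking hmbB apparently need intermediate oxygen restriction, and either taping or using ordinary unsealed plates can understate diameter more than twofold and yield several hundredfold. The parent fruits regardless, so its health cannot validate the setup.

1. We will pour 40–45 mL of complete medium per 9 cm dish for every strain, with a parallel minimal medium set if resources allow.
2. Colonies will be inoculated to leave free edges. Plates will remain lidded but unsealed at 37 °C in complete darkness, outside airtight containers.
3. Taped plates and unsealed plates of ordinary depth will serve as comparisons.
4. Separate plates will be harvested at two, four and six weeks and monitored for drying. Mutant yield should rise roughly tenfold per interval from about a thousand spores per body, while viability should fall from around 1% to essentially nothing. Four weeks will be the main endpoint.
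5. We will search the perimeter for the few normal-sized cleistothecia, analyze them separately from miniature ones, and record the frequency of each class.
6. At least ten cleaned bodies per sample will be measured and crushed individually. Spores will be counted microscopically, excluding reddish granular material.
7. We will plate at least 100,000 mutant ascospores, pooling if needed, and a suitable dilution of the parent's. Percentage viability will be 100 × colonies / ascospores plated.
8. As a handling check, the parent should give bodies of about 180–300 µm with 100,000 to a million spores, roughly 30% viable.
9. Every result will be reported with agar volume, closure, age and sampling position.

Support for these expectations is limited, and oxygen's role has not been measured directly. If the deep plates show no advantage, we will vary the volume in our dishes before concluding. We do not expect the setup to restore normal viability.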